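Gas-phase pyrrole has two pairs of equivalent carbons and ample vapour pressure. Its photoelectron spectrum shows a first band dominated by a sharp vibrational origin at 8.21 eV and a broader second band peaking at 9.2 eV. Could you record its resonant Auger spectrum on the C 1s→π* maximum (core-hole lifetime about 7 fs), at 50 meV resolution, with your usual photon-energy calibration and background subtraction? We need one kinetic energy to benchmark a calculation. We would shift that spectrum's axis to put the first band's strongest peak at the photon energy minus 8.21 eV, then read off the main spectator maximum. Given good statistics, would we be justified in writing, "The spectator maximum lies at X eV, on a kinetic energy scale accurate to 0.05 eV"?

Energy conservation puts the first ionic state's vibrational origin at the photon energy minus 8.21 eV, both on and off resonance. Any photon-energy error passes directly into your scale, so that calibration must be comfortably better than 0.05 eV. Recoil contributes only about 2 meV, and with good statistics a peak can be located to well within the 50 meV resolution.

The remaining question is whether the strongest peak on resonance is still the origin. It dominates the ordinary photoelectron spectrum because the neutral molecule and ion have similar geometries. On the π* maximum, however, much of that band is expected to come from participator decay, through a core-excited state with a different geometry.

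Would the nuclei have time to move? Ring vibrations of 0.12 to 0.18 eV have periods of roughly 35 to 23 fs, so 7 fs is about a quarter of a period. That is enough to redistribute the vibrational intensity substantially, and overlapping excitations at the two kinds of carbon can alter it further. The levels stay where they are, but the tallest peak could be a vibrationally excited level or a blend of several. Mistaking a single ring quantum for the origin would make all your kinetic energies too high by two to four times your claimed accuracy. The origin might remain strongest, but nothing given establishes that, and better statistics would not correct a wrong assignment.

So the proposed alignment alone would not justify your sentence. I would add a short valence spectrum a few eV below the resonance, with calibrated photon energy and unchanged analyser settings and gas pressure. There, direct ionization makes the 8.21 eV origin identifiable, and the resulting axis correction can be applied to the resonant spectrum. Read X from that scale, and quote 0.05 eV provided the combined uncertainty of the photon energy and the transferred correction falls within it.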